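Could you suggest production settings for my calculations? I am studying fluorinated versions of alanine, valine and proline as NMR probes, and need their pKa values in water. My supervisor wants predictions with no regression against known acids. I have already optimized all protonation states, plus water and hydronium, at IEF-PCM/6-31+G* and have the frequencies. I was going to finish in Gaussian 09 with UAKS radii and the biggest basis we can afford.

Part of a solute's electron cloud lies outside its continuum cavity, particularly in anions and zwitterions, and your pKa depends on how that charge is treated. With UAKS radii, IEF-PCM tends to land high. Switch to D-PCM with explicit compensation, and you can hope for errors smaller by half a unit or somewhat more.

Keep your geometries. For all of them, water and hydronium included, use the route `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`. Put `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4` in the trailing PCM input. Make sure the log reports the compensation, because switching is pointless without it. Look for the cavitation, dispersion and repulsion contributions too.

Skip the huge basis. It usually hurts, probably because those radii were tuned with small ones.

Add your thermal corrections and form ΔG = G(A⁻) + G(H3O⁺) − G(HA) − G(H2O) in kcal/mol, at 298 K and 1 M throughout. Divide by 1.364 and subtract 1.74.

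Allow one to two units of uncertainty for backbone groups. This preference is not established for fluorinated compounds, so try both models on a measured analogue first.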